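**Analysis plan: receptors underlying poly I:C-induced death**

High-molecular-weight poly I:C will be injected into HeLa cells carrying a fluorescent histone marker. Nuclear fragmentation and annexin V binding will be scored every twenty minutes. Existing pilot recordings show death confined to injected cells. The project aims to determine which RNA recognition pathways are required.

The primary analysis will test cooperation between PKR and TRIF. Assessing each alone would undervalue endosomal signalling, which becomes lethal when PKR lowers cFLIP and frees caspase 8. Confinement of death to injected cells does not locate the sensor.

In PKR knockouts reconstituted with gyrase B–PKR, we will measure fractional survival after 10 nM coumermycin (A), 5 µg/ml extracellular poly I:C (B), and both (C), each relative to vehicle. We will estimate A × B − C across independent experiments. A positive value that disappears on TRIF deletion will support synergy. Controls will include kinase-dead PKR and higher coumermycin doses.

For injections, we will compare entire 3-to-24-hour survival curves across wild-type, PKR, TRIF, double and MAVS knockout genotypes. Separate arms will receive 20 µM chloroquine or 20 mM ammonium chloride for six hours first. Drug protection will count as endosomal evidence only if stress granules persist.

Immunoblots will assess cFLIP loss and caspase 8 cleavage. Attribution to TLR3 will remain provisional until its own deletion is tested.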